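On a quick read, I would have picked the implant coating that wets best. That would be wrong: a thick, completely wettable polymer layer can provoke more scar in mice than no coating, probably because it grows rough. A very short, smooth layer can protect while barely changing the wetting.

The blood-processing reading has the same shape. Moderate centrifugation removes platelets, which otherwise inflate measurements of a plasma lipid. Longer, harder spins nudge the value back up, perhaps through leakage from packed red cells. In both, carrying on with a helpful operation gives back some or all of its benefit.

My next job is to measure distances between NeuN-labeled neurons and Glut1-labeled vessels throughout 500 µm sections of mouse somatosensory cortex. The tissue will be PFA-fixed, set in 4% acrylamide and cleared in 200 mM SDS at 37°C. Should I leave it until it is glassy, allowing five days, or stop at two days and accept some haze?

The first option sets the extent of a treatment by appearance, and appearance can keep improving after function has turned downwards. Glassiness would be my version of wetting, and the extra days my overlong spin. The chemistry is unrelated, so neither example tells me where the turn comes. But if deep vessels go unlabeled, I will overestimate how far neurons sit from their blood supply.

For this preparation, the particular finding is that labeling can be best at one to two days, with both markers reaching less deeply by three. Epitope damage is the probable reason. Other labs' results are mixed, so I will take two days and verify it. Sections from three mice will get one, two or three days, then 18–24 hours of antibody and identical imaging. For each marker I will find where corrected signal halves, checking brightness too, since epitope loss can mimic good penetration. I will keep the time that serves both, and confirm central labeling after the full three-day stain.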